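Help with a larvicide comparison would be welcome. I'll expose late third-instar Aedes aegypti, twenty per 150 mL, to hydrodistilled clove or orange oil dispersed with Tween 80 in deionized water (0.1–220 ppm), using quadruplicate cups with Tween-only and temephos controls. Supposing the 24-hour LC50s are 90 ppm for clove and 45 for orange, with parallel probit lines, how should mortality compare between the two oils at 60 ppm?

Let's place 60 ppm on each curve. It is 1.33 times the orange LC50 and two-thirds of the clove LC50, or 0.125 log units above one and 0.176 below the other.

Could acidification of the unbuffered water be doing the killing? Clove oil at 60 ppm supplies roughly 0.3 mM eugenol. With a pKa near 10, that releases around 0.1 to 0.2 micromolar protons, against about 2 micromolar from atmospheric carbon dioxide. Orange oil's limonene is not acidic. We would need a pH below about 4, meaning over 100 micromolar, to trouble these larvae, so acidity falls far short.

We might also lose much of the limonene to evaporation within hours, while eugenol persists. However, that loss is already built into LC50s measured in the same cups over the same 24 hours, so it cannot reverse the ranking.

We should therefore expect orange to kill more than half the larvae at 60 ppm and clove fewer than half. Exact figures depend on the shared slope. For an illustrative three probits per tenfold dose, we get roughly 65% for orange and 30% for clove, or 13 versus 6 larvae per cup. Orange is twice as potent, but that need not mean twice the mortality.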